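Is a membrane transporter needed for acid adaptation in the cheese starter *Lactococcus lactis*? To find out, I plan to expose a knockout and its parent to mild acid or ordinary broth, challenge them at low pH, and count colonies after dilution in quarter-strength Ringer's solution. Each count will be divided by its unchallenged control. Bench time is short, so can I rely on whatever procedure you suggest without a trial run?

You can rely on the arithmetic and on choosing a diluent by measured recovery, but no particular diluent can be taken on trust.

Observed survival equals real survival times the fraction of challenged cells surviving dilution, divided by that fraction for unchallenged cells. Your control therefore removes handling losses only when the fractions are equal. That holds for any organism.

Whether your knockout suffers such losses is unknown. The known case is a yeast mutant, *Candida albicans* tps1Δ, grown on lactate and diluted in PBS, and it supplies no correction factor.

So make time for one comparison. Hold knockout and parent for 20 minutes in Ringer's and in fresh broth, covering adapted and unadapted cells with and without challenge. Plate them, and weigh the knockout's shortfall against the parent's, since both may divide in broth.

If Ringer's stays close to broth and the knockout is never worse off, keep it. Otherwise, 1 M sorbitol is worth trying, but it is unproven for your bacterium. Judge the transporter only with a diluent that passes.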